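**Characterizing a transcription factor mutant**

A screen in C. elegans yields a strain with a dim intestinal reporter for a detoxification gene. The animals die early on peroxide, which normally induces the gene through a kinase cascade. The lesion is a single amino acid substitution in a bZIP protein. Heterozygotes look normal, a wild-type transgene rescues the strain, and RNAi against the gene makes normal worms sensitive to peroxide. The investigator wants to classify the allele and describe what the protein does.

These observations suggest a broken activator, but they also fit a protein that represses until signaled and is now stuck repressing. Wild-type protein may outcompete it, making the allele recessive and rescuable. Survival falls whether the protein is stuck or absent, since induction fails either way.

The most informative experiment is RNAi in the mutant itself. Treat mutant and wild type alongside empty-vector controls, verify depletion, and score fluorescence separately from survival. If the mutant brightens, its protein was actively holding expression down. Survival should recover only toward the null level.

Next, obtain two independent nulls. Calling the missense allele m, compare m/m, m/+, m/null, null/+ and null/null with wild type. If m/m and m/null are both worse than null/null, the product has a harmful activity. Assign loss of function if the allele is never worse than the null and effective knockdown does not revert it.

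Infer the normal role from the nulls, measuring several endogenous targets with and without peroxide. Lost induction shows a positive role. If the null also restores basal expression in a kinase null, and adding back the factor reverses this, the evidence supports a switch from repressor to activator.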